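At first sight I'd have called a high-running band of a yeast-secreted protein full length. It can be a mere fragment, with attached sugars slowing it enough to conceal what proteases removed. It takes evidence for both ends to know.

I'd also have trusted a single gasdermin D band from macrophage-like cells infected with mycobacteria. That cell-death protein can give two almost equally sized pieces, only one matching the pore-former. In both readings, molecules that differ end up where the expected one is sought.

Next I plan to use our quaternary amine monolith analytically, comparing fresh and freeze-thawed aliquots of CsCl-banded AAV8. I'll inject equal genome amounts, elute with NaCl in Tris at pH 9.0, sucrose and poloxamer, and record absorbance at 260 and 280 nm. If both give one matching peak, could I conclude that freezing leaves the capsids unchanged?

That peak would be my gel band, and its concealed occupant would be a full capsid with VP1's N-terminus externalized. Its genome is normal, so the absorbance ratio won't expose it. I don't know whether freezing makes more of these, but this assay could miss an increase and wrongly certify stability.

So I couldn't conclude that. Without magnesium, these apparently less potent AAV8 particles largely overlap normal ones. I'll use 10 mM MgCl₂ in both running buffers, rather than the unverified 2 mM, and compare the late peak's share of genomes between aliquots. Sequencing ends won't help here, and deamidation differs only slightly. I'll confirm exposure on intact particles with an antibody to VP1's unique region, beside a positive control held at 60°C for 15 minutes.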